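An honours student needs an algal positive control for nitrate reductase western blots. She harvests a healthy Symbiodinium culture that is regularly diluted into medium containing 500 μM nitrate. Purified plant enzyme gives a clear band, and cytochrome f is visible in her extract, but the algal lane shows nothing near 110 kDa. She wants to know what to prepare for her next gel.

A band appears only when enzyme abundance exceeds the detection limit. Steady growth may need less than that, though this explanation is untested, so her blank establishes neither assay failure nor absent assimilation. Abundance surges when nitrate follows starvation, and the harvest should therefore catch that transition. She should withhold nitrogen from three cultures for four days, sample, then add 500 μM nitrate without ammonium under about 150 μmol photons per square metre per second. She should extract promptly at three and six hours, adjusting the timings until her strain shows a reproducible rise.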